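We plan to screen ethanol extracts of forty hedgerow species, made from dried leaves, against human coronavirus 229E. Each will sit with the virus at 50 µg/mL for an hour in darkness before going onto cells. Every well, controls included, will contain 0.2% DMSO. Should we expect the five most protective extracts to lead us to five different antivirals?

Solvent effects are the usual concern, but your matched DMSO controls cover those. I would think harder about ranking mixtures that all come from the same kind of tissue. Such mixtures share ingredients, and if one is potent enough, the ranking may simply follow its concentration.

Alcoholic leaf extracts usually share pheophorbide A, a chlorophyll breakdown product that acts on enveloped viruses such as yours. At just 0.1% by mass, it would reach 50 ng/mL, which can explain an extract's entire protection even with dark incubation. Several of your winners could therefore lead to one known pigment.

Results differ between laboratories, so check before choosing. Quantify pheophorbide A in all forty extracts by HPLC at 650 nm against an authentic standard. Measure the pure compound's dose-response curve in three independent runs with your virus, cells and lighting. Multiply each extract's dose by its pigment mass fraction, read the predicted protection from the curve, and subtract that from what you measure. Where the prediction nears 100%, dilute and retest, since saturation hides other actives. Take your five from extracts giving over 80% protection at non-toxic doses, favouring the largest excesses that clear the uncertainty in both measurement and prediction.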